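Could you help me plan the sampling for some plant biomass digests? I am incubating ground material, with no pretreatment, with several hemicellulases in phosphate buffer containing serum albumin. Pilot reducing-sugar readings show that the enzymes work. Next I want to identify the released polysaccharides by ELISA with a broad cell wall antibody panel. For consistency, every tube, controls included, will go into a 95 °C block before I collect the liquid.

The detail that catches my eye is that your biomass has had no pretreatment. Such material can shed pectic arabinogalactans into buffer alone, and five minutes at 95 °C can erase much of their signal, along with that of rhamnogalacturonan-I. They probably precipitate with attached proteins. Your controls would suffer the same loss, so nothing would look wrong. Collect the liquid cold instead.

1. Set up enzyme-only blanks and replicate biomass controls without enzyme. Heat one additional set of biomass controls.
2. Put everything else on ice for 5 minutes, then centrifuge at 4,000 × g for 15 minutes at 4 °C.
3. Filter the cold supernatants through low-binding 0.2 µm membranes.
4. Snap-freeze single-use portions and keep them at −80 °C, lyophilizing any that need concentrating.
5. Assay total sugar in a spare portion, and thaw the rest on ice just before coating.
6. Dry 300 ng of glucose equivalents per well to compare composition, or use one common dilution to compare release.
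7. Compare heated and unheated controls for each antibody group. Allow heating only where they agree within replicate variation.
8. Check whether the surviving enzyme acts while plates dry. Add a little soluble substrate to a clarified control, and coat it with and without freshly added enzyme. If enzyme lowers the signal, read that substrate's epitopes from a heat-inactivated portion, keeping unheated liquid for pectins and arabinogalactans.
9. Continue your reducing-sugar assays, because short oligosaccharides do not bind to plates and good digestion can weaken xylan signals.

Evidence for the loss is limited to enzyme-free grass samples and provides no correction factor. Albumin may contribute, and other buffers or tissues may behave differently, so rely on step 7. Heat is much less of a concern for solid residues, and liquid from ammonia-pretreated grass can retain arabinogalactan signal after heating.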